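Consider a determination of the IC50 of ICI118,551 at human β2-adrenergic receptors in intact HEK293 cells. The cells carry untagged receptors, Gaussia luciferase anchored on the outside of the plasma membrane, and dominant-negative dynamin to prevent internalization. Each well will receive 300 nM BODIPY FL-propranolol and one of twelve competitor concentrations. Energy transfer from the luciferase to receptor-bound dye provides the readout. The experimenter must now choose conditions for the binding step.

The binding step should run for 2 hours on ice, in HEPES-buffered saline. Bystander BRET reports occupancy faithfully only while surface receptor density stays constant, and inhibiting dynamin leaves delivery to the membrane possible. After 2 hours at room temperature, low concentrations of this inverse agonist consistently increase the signal before higher ones displace the tracer. The resulting hump makes a fitted IC50 unreliable. Cold incubation removes it. Ligand-induced externalization may be responsible, but that explanation is untested, and the effect is documented only for this receptor and competitor.

After incubation, add 5 µM native coelenterazine and read promptly without washing. Divide emission at 530 nm by that at 480 nm, subtract the tracer-free ratio, and normalize to tracer alone. Examine the lowest concentrations for reproducible values above 100%, which must never be deleted or concealed by a fixed upper plateau. A monotonic decline can be fitted with a one-site model, and an IC50 near 10 nM is expected. Because cooling slows binding and can alter affinity, verify that longer incubation gives the same value, and state the temperature.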